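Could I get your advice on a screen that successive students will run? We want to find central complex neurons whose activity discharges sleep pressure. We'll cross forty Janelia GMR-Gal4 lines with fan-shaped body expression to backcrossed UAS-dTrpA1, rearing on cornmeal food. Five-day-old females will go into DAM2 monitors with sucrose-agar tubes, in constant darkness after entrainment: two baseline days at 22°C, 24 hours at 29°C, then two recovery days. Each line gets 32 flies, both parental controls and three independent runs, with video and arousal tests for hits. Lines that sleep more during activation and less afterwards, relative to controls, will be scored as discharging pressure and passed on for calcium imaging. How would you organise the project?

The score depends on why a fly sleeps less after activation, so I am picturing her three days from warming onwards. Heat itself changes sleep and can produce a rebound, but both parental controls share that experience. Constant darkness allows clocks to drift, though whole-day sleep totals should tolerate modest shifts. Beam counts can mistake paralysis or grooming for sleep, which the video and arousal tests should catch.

Suppose she really does sleep more and then less. Does the first change have to cause the second? Warming activates every cell in her Gal4 pattern, and GMR lines chosen for the fan-shaped body often label ventral nerve cord neurons too. Brain cells could induce the sleep while cord cells leave her restless afterwards. She would score as discharging pressure, although the two phases had separate sources. Parental controls, video and arousal tests would all pass her, because none locates the responsible cells. Even showing that induction comes from the brain would leave the later drop unexplained.

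I cannot predict how many lines will behave this way, but your score rests on that drop. I would run the screen, then retest every candidate with and without tsh-Gal80 before scoring it, using matched controls and the same 24 hours at 29°C. Confirm with GFP that cord expression disappears while the brain target remains. Test the effect of Gal80 on activation and recovery separately. If comparable induction persists but the drop vanishes, do not call it homeostatic. Only lines that keep both phases should go to imaging, still as candidates.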